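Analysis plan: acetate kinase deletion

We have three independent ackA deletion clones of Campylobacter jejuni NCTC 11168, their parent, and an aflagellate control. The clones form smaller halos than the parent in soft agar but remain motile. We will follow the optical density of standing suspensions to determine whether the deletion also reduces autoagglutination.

Cells will be suspended at an OD600 of 1.0 in Mueller-Hinton broth with 0.002% Tween-20, because phosphate-buffered saline (PBS) and plain broth can both conceal a partial defect. Tubes will stand undisturbed at room temperature. The primary endpoint will be the percentage fall in OD600 of the top 1 mL at 24 hours, since slower strains may catch up by 48. Evidence for this medium is limited, so we will pilot all three, fix the conditions, repeat with fresh cultures, and report every medium. Matching the parent in PBS will not count as evidence of normal flagella.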